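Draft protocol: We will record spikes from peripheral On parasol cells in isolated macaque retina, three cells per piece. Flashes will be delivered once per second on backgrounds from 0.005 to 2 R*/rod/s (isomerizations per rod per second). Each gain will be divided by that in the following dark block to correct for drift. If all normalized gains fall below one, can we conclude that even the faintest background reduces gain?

Comments: The baseline is measured after the treatment, and living material can stay altered once a treatment ends. For unknown reasons, the medium in which E. coli previously grew can decide whether the same serum kills it.

Here the lingering influence is light, including that shown to earlier cells. Weak responses are nonlinearly suppressed in darkness, and exposure appears to lessen this. Your denominators may therefore be too large, suggesting a loss of gain where there is really a slight rise, peaking near 0.01 R*/rod/s.

Dark gain is too dependent on history to correct drift, even when bleaching is negligible. Please revise as follows.

1. Use fresh tissue for each cell, and collect dark responses at several flash strengths before any background.
2. Track drift with fixed flashes near 0.05 R*/rod/s, immediately afterwards and following each background.
3. Normalize only to the initial dark gain, stating its flash strength, and also report gain relative to the dim reference.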